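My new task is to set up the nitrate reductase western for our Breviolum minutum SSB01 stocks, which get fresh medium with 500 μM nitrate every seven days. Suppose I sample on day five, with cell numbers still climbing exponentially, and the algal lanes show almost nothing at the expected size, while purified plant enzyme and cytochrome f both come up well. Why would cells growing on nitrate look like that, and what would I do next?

That would be ordinary behaviour for SSB01. Routine nitrate cultures give faint, inconsistent or absent bands, so I'd have no grounds to declare the blot broken or the cells incapable of assimilating nitrate.

The reason hasn't been established. A pool of enzyme below my detection limit might be enough for growth, or the enzyme might be switched off by harvest because the ageing medium has lost nitrate or gained ammonium.

I do know how to get the band. I'd move cells into nitrogen-free f/2 for four days, then supply 500 μM nitrate, without ammonium, under 150 μmol photons per square metre per second. I'd leave them in that medium until sampling at three and six hours, then blot equal protein with the same two controls. This reproducibly brings up a band near 110 kDa in SSB01.

Seeing it wouldn't decide between those explanations, and its strength would describe refed cells only. For setting up the assay, a dependable positive is what I need, so I'll build starvation and refeeding into the protocol.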